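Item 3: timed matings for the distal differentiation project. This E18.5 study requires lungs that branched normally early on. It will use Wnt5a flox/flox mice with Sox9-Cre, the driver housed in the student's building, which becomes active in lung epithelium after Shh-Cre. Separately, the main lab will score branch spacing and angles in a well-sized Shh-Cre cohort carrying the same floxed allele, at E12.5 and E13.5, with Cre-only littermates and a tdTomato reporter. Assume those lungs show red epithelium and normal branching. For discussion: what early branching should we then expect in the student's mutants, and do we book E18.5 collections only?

Red epithelium in the Shh-Cre lungs would show that Cre was active there, and with a well-sized cohort and Cre-only littermates I would accept that branching was normal. The reporter does not strictly prove deletion of Wnt5a, but even granting complete deletion, the result says only that early branching can proceed without the epithelial supply. It is tempting to reason that a later epithelial deletion must be at least as harmless.

That depends on where the remaining Wnt5a comes from. It is a secreted ligand, and the developing lung makes much of it in the mesenchyme. Shh-Cre leaves that source intact, so those lungs could branch normally precisely because mesenchymal Wnt5a still reaches its targets.

Would the student's mutants keep the same supply? Sox9 is expressed in distal epithelial tips, but also in mesenchyme around the trachea and bronchi, including cartilage precursors. Deletion is permanent, so any earlier Sox9-expressing progenitor also passes the loss to its descendants. The later onset in epithelium tells me nothing about timing or extent in these other cells. Sox9-Cre could therefore remove a source that Shh-Cre never touches, while the airways are still being laid out. Sharing the floxed allele rules out an allele difference, but leaves this one open.

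I cannot say that branching will be abnormal, since mesenchymal recombination may be too limited or too proximal to matter. I also cannot predict that it will be normal. By E18.5, an early architectural defect would be hard to separate from a direct effect on distal differentiation, which is the distinction the project needs.

We should not book E18.5 alone. I would add E12.5 and E13.5 collections from the student's own cross, with Cre-only littermates, scored for spacing and angles as in the main lab. If branching is normal, the E18.5 study goes ahead with Sox9-Cre. If it is altered, the student should bring in Shh-Cre, whose early branching will already have been established, for the differentiation work.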